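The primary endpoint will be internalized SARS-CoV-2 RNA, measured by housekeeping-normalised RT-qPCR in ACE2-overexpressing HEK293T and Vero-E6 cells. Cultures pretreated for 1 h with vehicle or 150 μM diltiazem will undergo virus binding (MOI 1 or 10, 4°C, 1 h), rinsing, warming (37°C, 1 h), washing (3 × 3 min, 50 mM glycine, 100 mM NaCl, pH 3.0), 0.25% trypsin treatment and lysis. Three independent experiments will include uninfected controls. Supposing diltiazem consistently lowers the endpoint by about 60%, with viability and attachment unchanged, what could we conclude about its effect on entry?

Let's follow the RNA. At 4°C virus binds with little uptake, warming lets it enter, and acid plus trypsin removes what remains outside. One hour allows very little replication, so we are mainly counting incoming genomes.

Could surface virus survive stripping and be counted as internalised? Some probably will. But attachment is unchanged and both arms get the same two stripping treatments, so we expect a similar background, or slightly more with the drug if it leaves more virus outside. That shrinks the apparent effect. If control reads 100, treated reads 40 and each includes 10 of background, the true reduction is 67%. To manufacture our result, most of the control signal would have to be surface virus that diltiazem somehow makes easier to remove, which is unlikely. A sample stripped without warming would measure this floor.

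Could normalisation or RNA loss explain it? We would need the housekeeping transcript to rise 2.5-fold within about three hours, or the drug to cause destruction of 60% of internalised genomes within one hour. Neither is likely, and the first would show as a shift of about 1.3 cycles in the reference at equal input.

We can therefore conclude that 150 µM diltiazem inhibits SARS-CoV-2 internalisation after attachment in these cells, reducing uptake over the first hour by about 60%, possibly a little more. The assay includes virions still inside endosomes, so it does not separately measure fusion or identify the drug's molecular target.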